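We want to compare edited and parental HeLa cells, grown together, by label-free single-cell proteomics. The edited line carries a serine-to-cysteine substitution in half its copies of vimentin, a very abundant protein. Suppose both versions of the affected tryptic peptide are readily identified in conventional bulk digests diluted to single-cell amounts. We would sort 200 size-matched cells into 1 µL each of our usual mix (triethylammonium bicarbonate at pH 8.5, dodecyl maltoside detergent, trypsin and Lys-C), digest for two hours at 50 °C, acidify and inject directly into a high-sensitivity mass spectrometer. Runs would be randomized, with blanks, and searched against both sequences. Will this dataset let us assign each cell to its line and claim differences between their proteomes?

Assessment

What distinguishes an edited cell here? Both lines make the serine peptide, so only the cysteine peptide positively identifies the edit, and a parental call depends on its absence. Halving of the serine signal relative to other vimentin peptides could help, but a twofold difference in one peptide is shaky evidence in a single cell.

Is there enough material? Ten million vimentin molecules would be about 17 attomoles, and the diluted digests show that sensitivity is adequate. Could carryover or drift confuse the lines? Blanks and randomization address those, while size matching limits differences in input.

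But is the peptide chemically the same in both preparations? Conventional bulk digests are normally reduced and alkylated, which caps cysteine. This mix does neither. A cysteine thiol has a pKa near 8.5, so roughly half will be reactive thiolate throughout two hours at 50 °C. Would the cell's glutathione protect it? A few millimolar in two picolitres becomes about ten nanomolar in a microlitre, against nearly 200 micromolar dissolved oxygen. The peptide is too dilute to pair readily with itself, but oxidation promoted by trace metals or peroxides needs no second peptide. Its signal could therefore split among oxidized forms and adducts that the search misses, while the serine version stays intact.

What would that do to the comparison? Edited cells would look parental. If half of 100 edited cells lost their marker, the supposed parental group would hold 150 cells, a third of them edited. Real differences would shrink, and false ones could appear because the recognized edited cells would tend to be those richest in vimentin.

I would not rely on the dataset as planned. I think marker loss is a substantial risk, though I cannot predict its extent. Results differ between labs on whether reduction improves cysteine peptide recovery in single-cell digests, but I would add a small-volume reduction and alkylation step, then measure assignment errors in single cells sorted from each line separately. The 200 mixed cells should wait until those known cells are called correctly.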